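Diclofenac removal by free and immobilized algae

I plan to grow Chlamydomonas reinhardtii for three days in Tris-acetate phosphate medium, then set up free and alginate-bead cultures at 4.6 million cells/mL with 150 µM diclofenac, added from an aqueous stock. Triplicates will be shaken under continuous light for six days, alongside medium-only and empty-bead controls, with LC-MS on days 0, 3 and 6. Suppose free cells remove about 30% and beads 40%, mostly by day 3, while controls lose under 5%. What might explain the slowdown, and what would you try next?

Let's start with the controls. Losses under 5% mean that direct photolysis and binding to alginate or glass are small, so most removal depends on the cells. What changes for them by day 3?

We might suspect toxicity, since 150 µM is about 44 mg/L. Some inhibition is plausible, but Chlamydomonas is fairly tolerant of diclofenac and this is a dense inoculum. To explain the stall, injury would have to largely disable cultures that were initially working, which seems less likely than ordinary batch ageing.

At 4.6 million cells/mL, we are only a couple of doublings from stationary phase. The acetate will probably be gone in roughly one to three days, leaving shaded, carbon-limited cells. Consuming it also pushes the pH from about 7 towards 8 or above. Diclofenac has a pKa near 4.2, so a one-unit rise cuts its neutral, membrane-permeant fraction about tenfold.

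We should also ask whether disappearance means transformation, because sorption to cells would plateau too. With cells occupying roughly 0.1–0.5% of the volume, holding 30% of the drug requires about a hundredfold enrichment or more. That could contribute, so we should extract pellets and beads and look for hydroxylated products.

Our likeliest reading is real, cell-dependent removal, modestly better in beads, which slows as acetate runs out and pH rises. Next we would track pH, acetate, cell numbers and diclofenac daily, then split day-3 cultures into untreated, pH-restored, acetate-fed and combined treatments. Renewed removal would identify the limit. A lower-dose arm and a drug-free growth control would show any smaller contribution from toxicity.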